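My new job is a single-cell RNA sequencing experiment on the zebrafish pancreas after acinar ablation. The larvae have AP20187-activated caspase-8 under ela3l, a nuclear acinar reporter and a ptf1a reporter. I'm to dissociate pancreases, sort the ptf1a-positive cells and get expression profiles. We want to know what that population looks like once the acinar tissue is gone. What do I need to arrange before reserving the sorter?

The sorter will collect any living ptf1a-positive cell, and acinar cells express ptf1a too. So the thoroughness of the ablation matters most, and that depends on larval age. If I dose at 5–7 days post fertilization, about a twentieth of the acinar tissue stays, and proliferating acinar cells are soon back. They could swamp the cells I want.

Dosing at 7–9 days removes virtually all of it, while sparing a handful of ptf1a-positive, ela3l-negative cells in the pancreatic head. Those are my targets, so I'll need to pool plenty of larvae.

Dying cells keep clearing after washout, which puts collection two to four days later. I'll image some siblings that day, count intact nuclei and divide reporter volume by that of same-age vehicle controls. Some ela3l mRNA lingers even when imaging shows virtually complete loss, so a few such reads won't make me discard a sample.

I'll give 5 µM AP20187 on day 7, wash it out on day 9 and reserve the sorter for day 12.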